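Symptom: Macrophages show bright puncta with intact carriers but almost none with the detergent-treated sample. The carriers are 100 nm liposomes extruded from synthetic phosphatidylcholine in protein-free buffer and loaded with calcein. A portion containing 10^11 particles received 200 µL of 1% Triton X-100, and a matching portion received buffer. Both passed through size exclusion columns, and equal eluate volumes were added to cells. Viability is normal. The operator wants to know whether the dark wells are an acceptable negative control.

Assessment: This is the expected result, and the control can be used as usual.

Detergent controls can stay bright when ultracentrifuged biological vesicles are briefly treated and then labeled with a protein-reactive dye such as CFSE. Resistant vesicles or protein aggregates may carry that dye through the column and produce convincing puncta.

These liposomes, however, are made from synthetic lipid without protein. There are no co-pelleted proteins to label, and calcein is simply trapped in the aqueous interior. Detergent is also plentiful, at about 10^11 × 200 / 10^11, or 200 molecules per lipid. Opening the membrane releases a small dye that the column separates from the particle fractions.

Action: Keep the imaging settings fixed, set a threshold from blank wells, and measure fluorescent area per cell. Subtract the detergent-control value from the intact-liposome value, and report the mean difference with a confidence interval across independent batches. Describe it as cell-associated calcein delivered by liposomes. There is no reason here to add a density gradient or search for aggregates.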